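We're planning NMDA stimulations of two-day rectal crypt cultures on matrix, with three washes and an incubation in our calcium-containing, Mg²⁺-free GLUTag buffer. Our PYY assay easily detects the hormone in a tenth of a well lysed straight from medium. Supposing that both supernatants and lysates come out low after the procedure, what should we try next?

Assay sensitivity is the natural suspect, but you can already detect a fraction of a well.

Consider instead that you rinse an anchored sample in something new, then assume it's still there. Liquid exchange can remove a layer, making absence look like poor performance. Coatings on filtration membranes can float off in water if never dried, probably because contact with the support is incomplete. Your crypts could similarly leave with the washes, and you'd blame poor hormone production.

Restore 1.2 mM Mg²⁺ to washes and stimulations, preferably from the first run. Established crypts can lift rapidly without it, even with calcium and although GLUTag cells manage. Integrin failure is the likely explanation, on slender evidence. Photograph the same fields before and after, and see whether total PYY recovers. Then pilot 0.6, 0.3 and 0.1 mM, going lower only if attachment and control secretion remain unchanged.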